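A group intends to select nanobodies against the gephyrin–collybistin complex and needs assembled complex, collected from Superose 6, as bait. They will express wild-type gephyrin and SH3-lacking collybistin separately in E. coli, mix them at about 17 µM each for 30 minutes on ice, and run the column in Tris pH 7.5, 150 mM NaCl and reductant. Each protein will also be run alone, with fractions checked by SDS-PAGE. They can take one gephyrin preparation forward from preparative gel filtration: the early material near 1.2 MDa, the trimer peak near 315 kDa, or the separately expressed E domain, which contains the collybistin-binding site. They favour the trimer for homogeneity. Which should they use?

A tidy peak near 315 kDa tells me that the gephyrin has a uniform hydrodynamic size consistent with a trimer. The group wants it to mean that this is the best material for making bait. Between those lies a requirement that the trimer bind collybistin, and hold it throughout a column run, which homogeneity does nothing to establish.

Collybistin's autoinhibition should not be the obstacle, since the SH3 domain is gone. The buffer is mild, and 17 µM is a reasonable mixing concentration. But gel filtration dilutes the proteins and continually separates free partners, so a real interaction with fast dissociation can yield no collectable complex. What matters is which form of gephyrin holds on.

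Gephyrin trimerises through its G domain, while its E domain can dimerise and link trimers into larger assemblies. In the free trimer, that E-domain association is largely restrained. Selecting this peak therefore selects against the assembled state in which collybistin works at synapses. The isolated E domain dimerises and contains the binding site, but it lacks the linker and G domains and cannot build the same network. Possessing the site does not guarantee a durable complex.

The 1.2 MDa material, about four trimers' worth, could offer both assembled E domains and many neighbouring sites for rebinding. It might instead be misfolded aggregate, which is a real risk with bacterial expression. Yet that size is well within the resolving range of Superose 6, and higher oligomers are natural for this scaffold, so early elution alone is poor grounds for discarding it. I can't prove the trimer would fail, but the larger species seems the likeliest to retain collybistin.

I would take the 1.2 MDa material forward, reading the first planned run before committing to nanobody selection. If collybistin shifts into gephyrin-containing fractions in substantial amounts, where it is absent when run alone, they should collect those as bait. If it does not, they should stabilise the mixture by mild crosslinking before the column.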